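Bright spots of 53BP1 and γH2AX mark broken DNA in a stained nucleus. In some repair mutants, both vanish while the breaks persist, possibly because signalling falters. The markers belong to one pathway, so the second is little safeguard for the first. Measurements that pass through one bottleneck can fail together.

**Exercise**

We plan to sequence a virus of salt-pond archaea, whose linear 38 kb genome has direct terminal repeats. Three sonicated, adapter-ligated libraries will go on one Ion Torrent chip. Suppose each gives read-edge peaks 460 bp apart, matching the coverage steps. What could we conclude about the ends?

**Solution**

Both signals pass through library preparation, and so inherit its omissions. Peak and step correspond to the two stains, and the library to their pathway. If terminal DNA is scarce, all three libraries could understate the repeat.

In phage libraries made with Ion Xpress, such a peak can lie about 75 bp inside one terminus while the other end is accurate. The cause is unknown, so this virus and preparation need their own check.

Conclude that the ends are approximate and 460 bp is a likely minimum. Then Sanger-sequence virion DNA outward from primers inside the repeat, 150–250 bp from each candidate. Each trace should drop by about half at an untemplated A. Take the preceding base as the terminus.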